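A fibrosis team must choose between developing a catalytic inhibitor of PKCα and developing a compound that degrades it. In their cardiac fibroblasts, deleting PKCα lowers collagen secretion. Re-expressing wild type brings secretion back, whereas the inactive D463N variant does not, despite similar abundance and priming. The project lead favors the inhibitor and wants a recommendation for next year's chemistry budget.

**1. Do these data justify choosing the inhibitor?**

They do not yet, because that choice assumes D463N has lost only catalysis. Although primed, it holds ATP over 1,000 times less tightly than wild type and behaves abnormally in cells. Collagen secretion might depend on a conformation it cannot adopt.

**2. What should the team do before committing?**

They should compare vector, wild type, D463N and D463H at matched levels. D463H is equally inactive, but loses only about 100-fold in ATP affinity and tends to reproduce or amplify wild-type behavior. Labs disagree on how general this is, so the team should titrate ATP and ADP binding and check which mutant shows normal PMA-induced turnover in fibroblasts.

**3. How would the outcome direct the budget?**

Rescue by either mutant favors the degrader, since inactive protein can still drive secretion. They should first check at endogenous expression that D463H does not exceed wild type, which could indicate a bypass. If both fail, including a normally regulated one, the inhibitor gains support. Acute inhibition should follow, allowing for its own conformational effects.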